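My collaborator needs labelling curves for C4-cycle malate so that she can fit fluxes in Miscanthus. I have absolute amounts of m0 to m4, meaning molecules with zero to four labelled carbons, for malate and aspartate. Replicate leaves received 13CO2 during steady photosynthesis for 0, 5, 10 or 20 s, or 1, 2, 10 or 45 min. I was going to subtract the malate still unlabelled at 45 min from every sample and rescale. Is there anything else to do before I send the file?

Change the amount you subtract. By 45 min, malate outside the cycle may have acquired label, so your subtraction leaves the largest plausible active pool. Any surplus makes the early curves look too sluggish and distorts the flux fit.

Size the pool against aspartate, which is nearly all photosynthetic and should label at a similar rate. Make sure its m0 heads towards zero in one phase. Convert both compounds' m0 to percentages, then fit malate m0 = a + b × aspartate m0 across individual leaves from 0–20 s only. The active percentage is 100 − a.

For each sample with total malate T, remove T × a/100 from the m0 amount. Keep the m1–m4 amounts as they are and recompute the percentages.

Corrected m0 should near zero at about two minutes, with m1 peaking around 75–90%. Later negative m0 values are expected as slower pools label, so keep those points out of the flux fit. Early agreement with aspartate is automatic and proves nothing.

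Results elsewhere are mixed, and the two subtractions may differ little. Compare them on your data, and send her the intercept's confidence interval too.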